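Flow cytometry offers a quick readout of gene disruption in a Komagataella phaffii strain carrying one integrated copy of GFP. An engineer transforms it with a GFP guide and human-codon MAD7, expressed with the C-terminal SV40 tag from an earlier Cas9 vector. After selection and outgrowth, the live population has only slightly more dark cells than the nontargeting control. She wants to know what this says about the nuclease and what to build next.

A hasty reading would blame weak cutting or poor translation, although dark cells report the end of a longer chain. MAD7 must be made, enter the nucleus, cut, and leave a disabling mutation in a cell that survives.

Let b be the control's dark fraction and p the disruption frequency among survivors. The observed dark fraction is d = b + (1−b)p, so p = (d−b)/(1−b).

One value of p cannot identify the limiting step. Changing only the nuclear localization signal isolates that signal's contribution, so first replace SV40 with one C-terminal signal from the host's Set7 protein. The gain can be tenfold or more.

Nuclear dose also depends on how much protein is made, so signal and coding sequence need testing together. Cross both signals with several human-codon genes, fixing the guide, promoter and outgrowth time, and calculate p for each.

Because p omits cells that died, count transformants too. Host codon optimization can depress both measures, although toxicity remains an untested explanation.

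Choose a pairing with high p and adequate yield. Support for Set7 is limited, so check the winner by sequencing edits at native loci.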